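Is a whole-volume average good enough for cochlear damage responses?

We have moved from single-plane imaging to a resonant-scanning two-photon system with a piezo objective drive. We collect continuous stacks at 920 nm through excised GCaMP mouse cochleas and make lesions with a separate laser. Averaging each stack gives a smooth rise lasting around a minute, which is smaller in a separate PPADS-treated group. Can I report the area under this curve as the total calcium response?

You cannot do so yet, because your average includes everything that gets brighter. Under two-photon imaging, injured cochlear epithelium can brighten even without GCaMP, presumably as ATP makes supporting cells shrink. This also runs for about a minute and responds to PPADS, so your time course and drug result fit either source. Collecting stacks does nothing to separate them.

Put indicator-negative littermates through the same protocol, keeping age, turn, depth range, power, gain and lesion size equal. Use several, since the effect appears only in some recordings. Compare background-subtracted ΔF = F − F₀ at each depth, taking F₀ from the 30 seconds before injury. Ratios alone would exaggerate changes in the dimmer tissue.

Also test PPADS within each cochlea in both genotypes, using fresh sites and drug-free pairs to check order. Call the signal calcium where it follows cells confirmed by GFP staining, and where both the rise and its reduction clearly exceed those in negative tissue.

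Bright, sharply outlined cells are probably mostly reporting calcium. Evidence on the other signal is thin, so measure its size on your instrument.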